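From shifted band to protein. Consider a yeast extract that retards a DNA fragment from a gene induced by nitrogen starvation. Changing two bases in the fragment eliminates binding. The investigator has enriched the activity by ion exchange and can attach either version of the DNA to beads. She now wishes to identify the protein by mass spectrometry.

Comparing one pull-down on each DNA may fail, since nonspecific proteins crowd both eluates and some factor sticks to the control. She should therefore bind twice. Half the sample meets mutant beads, and its supernatant goes onto fresh wild-type beads. The other half meets wild-type beads, and its supernatant goes onto fresh mutant beads. Both halves are thus precleared, and the control is stripped of factor. She then compares second-round eluates by spectral counts and distinct peptides. As the design is little tested, gel shifts should confirm that only the final wild-type eluate is active.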